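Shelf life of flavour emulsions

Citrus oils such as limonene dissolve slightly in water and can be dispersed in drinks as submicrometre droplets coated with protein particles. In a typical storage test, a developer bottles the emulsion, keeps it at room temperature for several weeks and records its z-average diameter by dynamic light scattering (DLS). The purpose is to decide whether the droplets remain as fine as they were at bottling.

That decision requires the whole size distribution. Slightly soluble oils migrate from small droplets to large ones by Ostwald ripening, and a steady z-average can mask the resulting spread. This masking is known from a few copolymer-stabilised emulsions, so it must be checked for with protein particles.

Analytical centrifugation provides the check by separating droplets before detecting them. Replicates are measured at bottling and weekly, with 1% v/v droplets, 2 mm cells and steps from 500 to 4000 rpm as starting conditions. Diameter follows from d = √[18ηv/(Δρa)], in which η is aqueous viscosity, v creaming velocity, Δρ the density difference and a centrifugal acceleration. Ignoring the coating's density distorts absolute sizes but permits comparison over time.

The volume-weighted cumulative curves are then overlaid. An increase in standard deviation beyond replicate scatter may be the clearest sign of ageing, and the mean and any coarse tail or second population are reported with it. Rising DLS polydispersity and large droplets under the microscope support the finding, while a control made with a nearly insoluble oil tests for ripening. Flat z-averages alone leave shelf stability undecided.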